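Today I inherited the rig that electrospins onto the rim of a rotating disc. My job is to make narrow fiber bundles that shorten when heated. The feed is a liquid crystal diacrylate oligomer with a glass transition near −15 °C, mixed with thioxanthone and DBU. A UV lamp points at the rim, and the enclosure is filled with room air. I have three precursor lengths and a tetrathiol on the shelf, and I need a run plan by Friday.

My first instinct is to keep the disc cold, since sticky fibers piled on a narrow rim will want to fuse. But what would actually set them? They land far above their glass transition, so only crosslinking can, and oxygen is holding that back. A disc is no different from a drum here. Warmth can apparently help the cure more than it helps flow, so I will start warm and aim for early gelation.

First, I will measure each uncured oligomer's clearing point so that I can stay below it. If there is room, I will bring the rim to about 50 °C with an infrared lamp, leaving the enclosure near 26 °C.

Second, I need a spinnable feed with plenty of reactive ends. Long linear chains would dilute them, so I will branch short ones, keeping R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) under 0.5. I will try 0.3 g/mL in chloroform, expecting the shortest precursor to need more branching and a higher concentration.

Third, I will add 8–16% thioxanthone and 12–20% DBU by oligomer mass, deliver 0.4 W/cm² at 365 nm, and run the rim near 8 m/s.

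Fourth, I will calculate each precursor's theoretical crosslink density as (4 − 3R)/(2Mn + RM), with Mn and M the precursor and tetrathiol molar masses. I want to bracket roughly 1 mmol/g, because loose networks forget their alignment and tight ones hardly move.

Fifth, I will pair heated runs with unheated ones. Support for warming is qualitative and limited to one chemistry, 50 °C may not be best, and the lamp could also be helping by drying the fibers.

Finally, I will wash the bundles in dichloromethane before both electron and polarized microscopy, since shape and order can fail separately. Load-free thermal cycling and X-ray scattering will confirm my choice. If I see fused or dim fibers, slow cure is my first suspect.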